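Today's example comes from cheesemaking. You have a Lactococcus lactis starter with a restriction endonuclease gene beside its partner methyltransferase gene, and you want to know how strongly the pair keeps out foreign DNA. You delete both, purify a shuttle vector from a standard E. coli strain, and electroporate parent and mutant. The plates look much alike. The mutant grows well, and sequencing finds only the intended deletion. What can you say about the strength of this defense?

Make a mutant that lacks only the endonuclease activity before you answer. Divide its transformants per microgram by the parent's, using vector with unprotected sites, and calculate the interval on the log scale. Only a ratio tightly around one shows that restriction is weak.

Why build another strain? Your first deletion also erased methylation, which can affect gene expression. A previously silent nuclease may now be cutting DNA that carries E. coli's methyl marks. Two strong barriers, one in each strain, would give you matching plates. Growth and sequence would look fine, since the mutant's chromosome lacks the target mark and no extra mutation is required.

We don't know how common this is, so check. Give all three strains vector prepared from E. coli, the parent and the double deletion. If the double deletion strongly prefers its own vector to the parent's, suspect a methylation-dependent nuclease. Then express the methyltransferase in it while growing competent cells, beside an empty-vector control. If that represses the barrier, methylated DNA will transform better, while the mutant's own DNA will perform as before.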